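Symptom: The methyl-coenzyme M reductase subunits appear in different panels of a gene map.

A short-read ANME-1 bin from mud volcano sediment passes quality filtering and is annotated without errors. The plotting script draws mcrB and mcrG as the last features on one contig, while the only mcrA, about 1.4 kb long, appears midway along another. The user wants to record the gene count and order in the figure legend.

Action: Check for two mcrA loci. Some ANME-1 carry an extra, truncated copy, while the 1.7 kb operon copy survives assembly only as an unannotated stub. Search the raw DNA between mcrG and the contig end against full-length McrA in six frames, since protein lists omit uncalled fragments. Then look for XerC/XerD-type integrases flanking the short gene. Finding both supports a probable mcrBGA operon broken by assembly, plus a separate truncated mcrA. With too little DNA to search, leave the count open. Evidence comes only from MAGs, so check junction-spanning reads.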